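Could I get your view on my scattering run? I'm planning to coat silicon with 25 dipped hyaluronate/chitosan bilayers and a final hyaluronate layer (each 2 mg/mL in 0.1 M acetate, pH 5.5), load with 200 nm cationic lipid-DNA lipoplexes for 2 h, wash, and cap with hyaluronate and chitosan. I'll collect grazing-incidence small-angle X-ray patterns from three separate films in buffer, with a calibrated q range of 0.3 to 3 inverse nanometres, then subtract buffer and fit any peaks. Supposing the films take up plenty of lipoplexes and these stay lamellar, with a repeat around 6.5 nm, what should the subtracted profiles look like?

A 6.5 nm repeat puts the first order at q = 2π/6.5, or about 0.97 inverse nanometres. Could the 25 bilayers produce a competing peak? They would need regularly spaced layers with distinct electron densities. Hyaluronate and chitosan interpenetrate extensively, swell in buffer and have similar densities, so they should contribute only smooth background. The particles' overall 200 nm size mainly scatters below your range.

I'd therefore expect all three films to show a falling background with a clear lipoplex peak near 0.97 inverse nanometres and probably a weaker second order near 1.93. The third, near 2.90, will be at your range's edge and may be too faint to see.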